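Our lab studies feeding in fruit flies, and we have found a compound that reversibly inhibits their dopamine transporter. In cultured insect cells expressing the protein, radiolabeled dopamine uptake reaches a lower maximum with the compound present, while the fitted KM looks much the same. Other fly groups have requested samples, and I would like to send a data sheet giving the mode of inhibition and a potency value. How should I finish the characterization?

Determine the IC50 at both scarce and abundant dopamine. Use about 0.05, 1 and 5 times the control KM, running complete titrations in parallel within the linear uptake period. Preincubate exactly as you did for saturation.

Your present curves leave the mechanism open because KM intervals under inhibition can span fivefold. If dopamine makes the carrier accumulate facing inward and your compound prefers that form, IC50 could drop severalfold without a detectable KM change.

Fit 1/IC50 = (1 − θ)/Kic + θ/Kiu, with θ = [S]/(KM + [S]). Kic and Kiu are the apparent constants at rest and at saturation. Close agreement, with tight intervals, justifies “noncompetitive” and a single potency. A clearly smaller Kiu indicates an uncompetitive component, and the sheet should then list each IC50 with its dopamine concentration.

As a cross-check, inhibited KM divided by control KM should equal f + (1 − f)Kiu/Kic, where f is the fraction of Vmax remaining. If your interval excludes that prediction, examine equilibration and protocol differences.

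This reasoning rests on limited serotonin transporter evidence. The fly protein may have a different slowest step, so only the titrations can establish a shift.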